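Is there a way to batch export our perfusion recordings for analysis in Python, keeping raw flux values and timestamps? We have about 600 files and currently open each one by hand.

Usually yes, though the route depends on the instrument. Check the vendor's review software for batch export, and send support your version and file extension, asking for a converter or format specification. Choose text or MATLAB output at the full sampling rate, with averaging and normalisation off.

You may be able to skip exporting altogether. In Python, bioread opens Biopac AcqKnowledge files, and adi-reader opens LabChart files on Windows. For Moor or Perimed files, try a copy in a text editor first. If it is binary and you can get the specification, NumPy can generally read it. Some speckle files store intensity and variance, so you will also need the vendor's formula and calibration constants to calculate flux.

Failing that, automate the export clicks with pywinauto or AutoHotkey and run it overnight on copies, logging failures and skipping completed files.

Timestamps are often stored only as a start time and sampling rate. You can rebuild them from the sample index, but handle each block separately if recording was paused. Keep event markers, channel names, units and the source filename, saving traces as Parquet or image stacks as HDF5.

Before running all 600, compare five against manual exports, including one with a pause, checking flux values, sample counts and marker times.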